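When does a failed treatment mean only that it came too soon? In mice, a signal called LIF triggers embryo attachment on day four. Some mutants with poor uterine glands and weak progesterone responses seem beyond rescue when injected that day. Their uteri simply mature late, and the same injection succeeds a day afterwards.

A timetable drawn from normal performers can thus turn a difference in speed into an apparent absolute defect. The following case comes from protein discovery.

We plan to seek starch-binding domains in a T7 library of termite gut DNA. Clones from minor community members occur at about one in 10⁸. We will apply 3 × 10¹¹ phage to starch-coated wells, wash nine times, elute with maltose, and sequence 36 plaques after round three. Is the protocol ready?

Its endpoint comes from custom, with no reference to the pace of these particular candidates. Any that advance slowly will be recorded as inactive. Three rounds match the day-four injection, and the scarce binder matches the lagging uterus, so minor community members would seem to lack starch-binding domains. The mouse needs only a later date, whereas the clone needs repeated selection.

Net enrichment of T7 carbohydrate binders can be just 15-fold or so per round, multivalent display and sugar elution notwithstanding. After three rounds, our clone would be one phage in 30,000. Reaching 10% takes log(0.11/10⁻⁸)/log(15), or six rounds, and seven if the gain is tenfold. Revise the protocol to eight. The rate rests on little evidence, so calibrate it by diluting a known binder to one in 10⁸ in insertless phage and following it by plaque PCR.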